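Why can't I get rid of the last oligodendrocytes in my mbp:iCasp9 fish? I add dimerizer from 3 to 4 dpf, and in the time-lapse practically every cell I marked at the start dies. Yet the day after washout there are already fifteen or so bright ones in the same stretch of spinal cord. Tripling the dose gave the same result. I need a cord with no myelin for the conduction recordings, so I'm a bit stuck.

Those are almost certainly new oligodendrocytes. Your marked cells die, but their precursors don't express mbp, so they escape any dose and keep differentiating, which they do rapidly at this age. To confirm, continue the time-lapse after washout and look for unlabelled cells gradually brightening.

I would try these in order:

1. Keep the original dose on from about 2.5 dpf until recording, refreshing it daily, so that each new cell dies as it turns on mbp. Treat transgene-negative siblings as recording controls. If continuous exposure is toxic, try daily pulses and record straight after the last.
2. If cells manage to wrap axons before dying, target the precursors. Both sox10 and olig2 drivers reach them, but sox10 also hits Schwann cells and other neural crest derivatives, and olig2 hits motor neurons, so an intersectional design is safer.
3. If you don't need timed loss, use a genetic background. Zebrafish myrf mutants have severely reduced central myelin with peripheral myelin spared, although they aren't completely myelin-free.

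If you can record from older larvae, another fallback is to treat once precursor proliferation slows, judged by EdU in untreated fish, as fewer cells should then mature after washout. Pilot this first, since oligodendrocyte production never fully stops and older cords have more myelin to clear.

Before recording, check the sheaths themselves, since myelin can outlast its cell body. Use a membrane reporter such as mbp:EGFP-CAAX along the whole conduction path, especially the early-myelinating Mauthner axons, and confirm by electron microscopy in a few larvae.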